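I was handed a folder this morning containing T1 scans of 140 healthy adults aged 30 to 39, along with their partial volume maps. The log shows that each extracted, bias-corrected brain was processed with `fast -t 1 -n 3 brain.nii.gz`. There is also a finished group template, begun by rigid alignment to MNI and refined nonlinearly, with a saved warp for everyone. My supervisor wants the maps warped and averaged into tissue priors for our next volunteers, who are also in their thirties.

Before averaging, I should ask what errors these maps might share. The trouble comes when FAST is seeded with standard MNI priors, even just for initialization. Each segmentation then leans the same way, and the average hands some of that bias to every scan it later guides. Such maps would need redoing.

The logged command has no `-a`, `-A` or `-P`, so FAST used no spatial priors. MNI entered only as an alignment target for the template, which cannot have influenced the native-space labels. I can warp and average as requested.

I'll look through the maps for ordinary recurring mistakes, apply each person's saved warp, and take the voxelwise mean separately for gray matter, white matter and cerebrospinal fluid. One decade is a suitable band, and it matches the incoming volunteers.

When their scans arrive, I'll register the averages to each brain and supply them with `-A`, giving the transform with `-a` and adding `-P` so that they also inform the final classification. The existing segmentations can stay as they are.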